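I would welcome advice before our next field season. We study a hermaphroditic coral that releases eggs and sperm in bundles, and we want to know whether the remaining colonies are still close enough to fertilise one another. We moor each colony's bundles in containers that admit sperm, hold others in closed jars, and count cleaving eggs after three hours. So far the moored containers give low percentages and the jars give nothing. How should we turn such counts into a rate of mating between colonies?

A cleaving egg looks the same whether the sperm came from its own colony or another. Your containers enclose parental sperm, so if the species can self, every embryo could be selfed despite the blank jars. Subtraction would wrongly credit them all to neighbours.

Build the season around parentage. Keep each mother's eggs separate, log spawning times, and sample tissue from donors and nearby gravid colonies. Isolate embryos by the four-cell stage, rear them for about 36 hours, and genotype them and the adults at several hundred SNPs. Assign fathers with the mother as a candidate, allowing for typing errors and unsampled colonies. Outcrossed larvae should carry non-maternal alleles. Your rate is total fertilisation multiplied by the outcrossed share of genotyped larvae.

Keep the jars, add washed, sperm-free eggs to check for parthenogenesis, and count everything again at six hours. Selfing can be nearly absent at three hours and appreciable later, although little is known about how often this happens. Any batch left ungenotyped gives only an upper bound on mating between colonies.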